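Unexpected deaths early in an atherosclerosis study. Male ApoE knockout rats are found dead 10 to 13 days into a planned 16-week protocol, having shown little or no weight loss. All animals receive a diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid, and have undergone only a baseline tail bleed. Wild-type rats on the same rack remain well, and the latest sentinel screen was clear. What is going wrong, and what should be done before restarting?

The diet is the likeliest cause. Rats lacking ApoE clear lipoproteins poorly, and this Paigen formula can kill them suddenly within two weeks, apparently through lipid overload and pulmonary edema, while wild types tolerate it for months. This may not hold in every colony, and the responsible ingredient is uncertain, so confirm by necropsy. This is too early for atherosclerosis, and stable weight does not exclude acute toxicity. A mixing error is the next possibility, while infection or the tail bleed is unlikely.

Move survivors to chow and involve your veterinarian today. Check them at least twice daily, euthanizing any with labored breathing, jaundice or marked lethargy. Compare lipids, ALT, bilirubin, bile acids, creatinine and blood smears with wild types, warning the lab about lipemia. Necropsy fresh cases, looking first for lung edema and macrophages, then at heart, aorta, liver, kidneys and brain, and freeze tissue for Oil Red O. Have the feed assayed too. Extreme lipids with edema or fat emboli on correctly made feed would point to the formula, while an assay discrepancy calls for a new lot.

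Before restarting, amend the protocol. Chow may suffice if mild aortic root lesions will do. Otherwise, pilot a cholate-free Western diet with 21% fat and 0.15 to 0.2% cholesterol, or a Paigen diet with 15% fat, in four to six knockout males for at least a month. Assume neither is safe, even introduced gradually. Check breathing and activity twice daily, and lipids at baseline, around day five and weekly, withdrawing the diet if they keep climbing steeply. Expect modest lesions at 16 weeks. If you need more, extend feeding or add partial carotid ligation.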